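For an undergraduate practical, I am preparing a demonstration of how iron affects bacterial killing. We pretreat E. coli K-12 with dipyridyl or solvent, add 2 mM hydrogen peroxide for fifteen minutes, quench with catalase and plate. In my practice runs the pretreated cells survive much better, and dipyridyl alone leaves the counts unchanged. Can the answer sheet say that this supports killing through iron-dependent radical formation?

Best answer: It can, and the practical is fine as designed.

The time to be wary of dipyridyl is when it fails to rescue cells from a membrane-active compound. In that setting it can add to the radical signal, DNA damage and death even though it is harmless alone. Published findings are mixed, so anyone testing such a compound should check a radical probe in co-treated cells and compare killing anaerobically.

Your agent is low-millimolar hydrogen peroxide. At that dose it kills E. coli mainly by reacting with loose ferrous iron inside the cell and damaging DNA, rather than by disrupting membranes. Dipyridyl enters the cell and binds that iron. The protection you see is the expected result of well-established Fenton chemistry, and you can read it in the standard way.

Have students calculate log10(CFU without peroxide / CFU with peroxide), once for the solvent pair and once for the dipyridyl pair. The difference between those values measures protection. A good model answer is, "Chelating iron reduced killing, which supports a role for iron-dependent radical formation."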